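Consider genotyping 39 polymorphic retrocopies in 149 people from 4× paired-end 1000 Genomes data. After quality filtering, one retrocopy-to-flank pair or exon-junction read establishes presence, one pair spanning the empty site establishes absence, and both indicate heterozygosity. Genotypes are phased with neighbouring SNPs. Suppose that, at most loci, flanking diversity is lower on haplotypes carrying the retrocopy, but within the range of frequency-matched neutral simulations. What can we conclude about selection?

A retrocopy insertion arises once, on one chromosome. Its carriers therefore share a relatively recent ancestor at that locus and usually have less flanking diversity than non-carriers, even without selection. The informative comparison is with neutral alleles of the same frequency, which the simulations supply.

Sparse sampling could blur that comparison. At 4× coverage, each chromosome in a heterozygote receives about 2× sequence coverage. Detection depends on fragments spanning a breakpoint, however, and presence can be established at either end or at an exon junction. With roughly two to four informative fragments per allele, the chance of missing it is about 14% to 2%, and somewhat higher in poorly covered samples. Some heterozygotes will thus be called homozygous, most often through a missed empty site, but most genotypes should be right. These errors, along with imperfect phasing, mix the haplotype classes and tend to raise apparent carrier diversity. That could conceal a marginal sweep at an individual locus. Concealing strong sweeps at most loci would require misassigned haplotypes to restore neutral-looking diversity throughout, which is possible locally but unlikely as a general explanation.

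The other limit is power. Among 298 chromosomes, a rare insertion has few carriers, and its neutral range may extend nearly to zero diversity. Weak selection would also leave little trace. This restricts what a negative result excludes without making the comparison misleading.

The result is therefore consistent with neutrality and gives no evidence of recent positive selection at most of these retrocopies. Their lower flanking diversity is what the single origin and relative youth of an insertion predict. It does not establish that they are functionless or exclude weak selection, and it says little about harmful insertions removed before they could be sampled. Any locus outside the neutral range would be a candidate for direct genotyping, after allowing for 39 tests.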